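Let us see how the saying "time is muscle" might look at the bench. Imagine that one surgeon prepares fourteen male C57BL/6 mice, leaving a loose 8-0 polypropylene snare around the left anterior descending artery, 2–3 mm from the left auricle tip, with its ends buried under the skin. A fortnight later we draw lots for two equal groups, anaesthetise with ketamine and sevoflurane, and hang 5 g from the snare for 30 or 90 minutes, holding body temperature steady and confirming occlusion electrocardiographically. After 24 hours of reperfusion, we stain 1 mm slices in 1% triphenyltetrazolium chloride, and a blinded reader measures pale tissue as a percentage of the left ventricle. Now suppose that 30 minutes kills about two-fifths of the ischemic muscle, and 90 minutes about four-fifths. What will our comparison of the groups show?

Our reader scores dead tissue against the whole left ventricle, so we must multiply two fractions: the share of the ventricle that lost its blood supply, and the share of that territory that died. As a rough figure, a snare at this level might deprive 40% of the ventricle. Two-fifths of that is 16%, and four-fifths is 32%.

We might pause over the first fraction, since snares are placed by hand and coronary branching differs between mice. Could unequal territories distort the comparison? To erase the difference, the 90-minute group would need territories averaging only half the size of those in the 30-minute group. But one surgeon placed every snare at the same landmark a fortnight before we drew lots, so any imbalance arises by chance. If territories vary between mice by roughly a fifth of their mean, the averages of two groups of seven will typically differ by about a tenth. That adds scatter and may nudge our ratio, but it falls far short of cancelling a twofold effect.

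When we lay out the slices, then, we will see modest pale patches amid brick-red surviving muscle after the short occlusion, and much broader ones after the long occlusion. The 90-minute group will have infarcts about twice as large, roughly a third of the left ventricle against a sixth.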